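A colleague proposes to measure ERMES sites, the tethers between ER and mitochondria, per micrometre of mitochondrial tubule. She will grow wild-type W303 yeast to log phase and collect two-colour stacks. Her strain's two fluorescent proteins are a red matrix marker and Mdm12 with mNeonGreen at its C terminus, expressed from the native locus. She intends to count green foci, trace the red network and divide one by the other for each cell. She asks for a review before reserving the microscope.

The plan is sound. Counting ERMES foci goes wrong in W303 when the reporter is C-terminally tagged Mmm1, another subunit of the complex. About a quarter of those cells contain foci that sit away from mitochondria without detectable partners. Adding such foci to a count would overstate the number of sites per length of tubule.

Her tag is on Mdm12, and her Mmm1 carries no fluorescent protein. In log-phase, wild-type W303, tagged Mdm12 foci stay on mitochondria and colocalize with the other subunits. Those are exactly her strain and growth conditions, so reading the foci as ERMES sites is appropriate. The fusion also has no obvious growth cost, and the mitochondrial marker that should accompany it is already there.

She can carry out the measurement in the ordinary way.

1. Grow independent cultures to log phase in the same medium, and mount the cells live.
2. Acquire both channels through the full depth of each cell. Steps of 0.2–0.3 µm are suitable, with exposures that show thin tubules without saturating the foci.
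3. Outline the cells, using one consistent rule for whether a bud belongs with its mother.
4. Detect green foci in three dimensions with fixed settings, so that a focus spanning neighbouring slices is counted once.
5. Trace the red network in three dimensions and add up its branch lengths, using the calibrated pixel size and slice spacing.
6. Divide each cell's focus count by its tubule length in micrometres. Show the distribution across cells and summarize each culture separately.

Her methods section should name the tagged subunit, the position of the tag, the strain and the growth phase, so that readers can see what was counted. She needs no additional strain or preliminary reporter experiment. She should reserve the microscope and proceed as proposed.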